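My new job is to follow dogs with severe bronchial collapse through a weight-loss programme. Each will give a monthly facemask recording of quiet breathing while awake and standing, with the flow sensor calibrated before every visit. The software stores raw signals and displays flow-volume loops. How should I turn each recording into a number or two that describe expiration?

Sensor gain wandering between months would be the usual concern, but calibration at every visit covers that.

What needs thought is the default display, which spreads events out by quantity and discards their timing. A phase that carries almost nothing could double or halve in length and barely alter such a picture.

These dogs can have just such a phase at the end of each breath. A score of loop shape might start out normal and stay there, and I would record no change even if their breathing had altered considerably.

Since severe collapse can show as a fast exhalation and a long low-flow tail without scooping, I will score five to ten steady breaths against time. My first number will be the fraction of expiration left once flow falls below 25% of its peak. My second will be the area under remaining volume against time, as a percentage of tidal volume times expiratory time. Movement towards normal should lower the first and raise the second. Neither is established for tracking treatment, so I will record twice before the diet starts to see how much each dog's medians vary.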